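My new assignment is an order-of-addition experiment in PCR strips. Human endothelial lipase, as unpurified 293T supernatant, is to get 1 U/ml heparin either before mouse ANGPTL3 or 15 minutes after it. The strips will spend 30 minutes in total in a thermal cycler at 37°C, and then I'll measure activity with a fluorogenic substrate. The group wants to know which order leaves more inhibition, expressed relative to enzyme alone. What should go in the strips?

The two orders give the enzyme different lengths of time with heparin, 30 minutes in one and 15 in the other. That matters because heparin at this dose can speed the decay of the lipase in warm medium. It also blocks ANGPTL3, so the heparin-first tubes could fall below enzyme alone without any inhibition at all. One shared denominator would mix up those effects.

Each schedule therefore needs a twin that receives heparin at the same moment, with buffer in place of ANGPTL3. I'll start everything from cold enzyme, match the added volumes, and read each tube alongside its twin. For each order, inhibition is 1 − (ANGPTL3 tube / twin).

This accounts for decay, but it won't bring back inhibition that heparin has blocked. To know that my ANGPTL3 is active, I also need a pair with no added heparin. Harvesting at 0.1 U/ml and diluting to 0.008 U/ml will keep carryover low enough for that.

I'll run three pairs, with early, late and no added heparin, and compare their within-pair inhibition values.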